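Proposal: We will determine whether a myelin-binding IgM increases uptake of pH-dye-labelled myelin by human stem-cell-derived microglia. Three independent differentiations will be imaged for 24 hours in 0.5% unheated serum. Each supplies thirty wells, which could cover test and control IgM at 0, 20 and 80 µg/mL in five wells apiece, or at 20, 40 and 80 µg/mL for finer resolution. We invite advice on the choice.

Review: The layouts differ in more than spacing. In the second, every well receives an antibody, so the control has to stand in for the cells' ordinary behaviour. When a stand-in has an effect of its own, that effect is attributed, with its sign reversed, to the substance under test. If it grows with concentration, it can even produce a persuasive dose response.

Nonbinding IgM can lower 24-hour myelin uptake in BV-2 cells and primary microglia. The evidence is narrow, and I can only suspect the same of stem-cell-derived cultures. Should it hold, a flat test curve above a depressed control curve could be reported as enhanced clearance, although no well had taken up any extra myelin.

I recommend the first layout, because its zero-dose wells allow stimulation to be judged against vehicle without trusting the isotype to be inert. Give those wells cells, myelin and the same preservative-free buffer as the rest. Normalise both antibodies to vehicle within each differentiation, test each dose slope against zero, and derive confidence intervals from the log ratios. The proposal should commit to reporting test/vehicle, control/vehicle and test/control. It should require a test/vehicle interval above 1 to claim increased uptake, and a test/control interval above 1 as well to claim specificity.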